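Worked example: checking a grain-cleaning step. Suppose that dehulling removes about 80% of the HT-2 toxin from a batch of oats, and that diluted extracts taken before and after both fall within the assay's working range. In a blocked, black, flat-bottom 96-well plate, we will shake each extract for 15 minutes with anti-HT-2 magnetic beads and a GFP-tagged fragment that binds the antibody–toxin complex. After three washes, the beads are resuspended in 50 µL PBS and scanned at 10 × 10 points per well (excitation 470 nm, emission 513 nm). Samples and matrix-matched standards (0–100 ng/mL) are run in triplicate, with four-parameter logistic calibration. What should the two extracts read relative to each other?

Follow an HT-2 molecule into the well. It is stable in diluted extract, and shaking brings it to an antibody on a bead within minutes. Once bound, it helps form the surface that the GFP-tagged fragment recognises. It competes with no labelled toxin, so more HT-2 means more fluorescence on the beads. Binding need not be complete at 15 minutes, because your standards get the same time.

During the washes, free toxin and fragment disappear, and the molecule could slip away. The fragment sitting over the occupied site tends to hold it in, though, and modest losses affect standards and samples alike. To distort the comparison, washing would have to strip the weaker sample nearly to background, which is unlikely within the working range.

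The molecule also arrives with different companions once the hulls are gone, some of them fluorescent. Dilution and three washes remove most of these before reading. It then settles with its bead, still labelled, and the 100-point scan averages out uneven settling.

Your dehulled extract should therefore give lower fluorescence and, after calibration and dilution correction, about one fifth of the original concentration. Take that ratio from the fitted concentrations, since background and curvature mean raw fluorescence need not fall fivefold.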